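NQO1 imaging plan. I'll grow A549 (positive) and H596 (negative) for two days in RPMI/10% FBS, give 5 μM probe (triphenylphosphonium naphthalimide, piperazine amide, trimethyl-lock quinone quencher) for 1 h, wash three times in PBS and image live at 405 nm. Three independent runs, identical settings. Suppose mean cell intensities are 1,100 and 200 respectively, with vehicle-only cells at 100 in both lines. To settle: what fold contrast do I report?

The obvious calculation is to subtract each line's vehicle-only signal and then take the ratio. That leaves 1,000 for A549 and 100 for H596, a tenfold contrast. The raw ratio of 5.5 understates the difference because autofluorescence and detector offset make up half of the H596 reading.

Could I be imaging dying cells? Triphenylphosphonium compounds accumulate in mitochondria, and quinones can redox cycle, so toxicity is conceivable. To distort this ratio, though, the probe would have to damage a substantial share of the cells within the hour. Killing by such compounds generally takes higher doses or many hours, and 5 μM for 1 h is a mild exposure. The trimethyl-lock quinone also cyclizes to a lactone once reduced, which limits redox cycling. Damage that severe would be apparent as rounding, blebbing or cell loss in the washes, so I have no reason to discount these intensities.

I'll calculate the ratio within each run and give the mean and spread across the three. The figure to report is a tenfold background-subtracted contrast, A549 over H596.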